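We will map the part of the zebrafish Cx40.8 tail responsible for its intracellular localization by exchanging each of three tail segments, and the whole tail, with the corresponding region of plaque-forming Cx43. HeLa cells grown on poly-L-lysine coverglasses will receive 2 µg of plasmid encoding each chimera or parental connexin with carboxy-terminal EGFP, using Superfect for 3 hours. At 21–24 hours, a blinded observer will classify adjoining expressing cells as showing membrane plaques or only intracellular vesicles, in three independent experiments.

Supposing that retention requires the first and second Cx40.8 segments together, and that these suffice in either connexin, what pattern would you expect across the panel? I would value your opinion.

Under your supposition, a construct stays inside the cell only if it carries both the first and second Cx40.8 segments. Replacing either breaks the signal, donating either alone transfers nothing, and neither the third segment nor the backbone matters.

One might wonder about the carboxy-terminal EGFP, since it can block the binding of ZO-1 to the end of the Cx43 tail. That mainly affects plaque size, however, and tagged Cx43 still forms plaques, which is all you are scoring. Every construct carries the same tag, and the two parents provide the reference patterns. Blinded scoring of adjoining expressing cells suits the question well.

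I would therefore expect intracellular vesicles alone for parental Cx40.8, Cx40.8 carrying the third Cx43 segment, and Cx43 carrying the whole Cx40.8 tail. Membrane plaques should appear with parental Cx43, with Cx40.8 carrying the first segment, second segment or whole tail of Cx43, and with all three Cx43 chimeras carrying a single Cx40.8 segment.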